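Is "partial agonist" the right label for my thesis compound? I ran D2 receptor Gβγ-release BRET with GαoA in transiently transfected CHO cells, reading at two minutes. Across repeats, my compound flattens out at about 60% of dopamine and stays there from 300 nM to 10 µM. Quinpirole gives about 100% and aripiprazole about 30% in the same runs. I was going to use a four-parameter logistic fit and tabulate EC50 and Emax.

Yes, and your planned fit is fine. GαoA plateaus mislead when amplification is strong enough to push even weak agonists up to dopamine's maximum. Your aripiprazole sits at 30%, so that is not happening, and your compound's plateau is informative. Leave the top unconstrained, report EC50 and Emax with confidence intervals, and call it a partial agonist under these conditions. Different labs get different degrees of amplification with this sensor, so look at aripiprazole again if you raise receptor expression or read the plates later.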